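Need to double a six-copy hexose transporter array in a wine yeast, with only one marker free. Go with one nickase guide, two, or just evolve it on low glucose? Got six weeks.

Go with two guides on one D10A plasmid carrying your free marker. One well-placed nick can suffice, but a strong nick with a weaker one on the other flank can be much faster, whereas two strong nicks may add little or stall. Low-glucose evolution alone is less predictable in six weeks.

- In weeks one and two, clone and transform. Sequence your strain's flanks first, since alleles may differ, and choose unique targets outside the array, avoiding other HXT genes. Software predicts strength poorly, so build several pairs and their single guides in parallel.
- In weeks three and four, induce with daily 1:100 dilutions and check pools by qPCR every three days, keeping the fastest. If they stall, try a weaker guide on one side or guides on the opposite strands.
- In weeks five and six, screen about 24 colonies, cure the plasmid, and confirm copy number and fermentation performance.

Run a glucose-limited culture alongside as a fallback. Remember that qPCR averages across homologs, so confirm the finalists with long reads.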